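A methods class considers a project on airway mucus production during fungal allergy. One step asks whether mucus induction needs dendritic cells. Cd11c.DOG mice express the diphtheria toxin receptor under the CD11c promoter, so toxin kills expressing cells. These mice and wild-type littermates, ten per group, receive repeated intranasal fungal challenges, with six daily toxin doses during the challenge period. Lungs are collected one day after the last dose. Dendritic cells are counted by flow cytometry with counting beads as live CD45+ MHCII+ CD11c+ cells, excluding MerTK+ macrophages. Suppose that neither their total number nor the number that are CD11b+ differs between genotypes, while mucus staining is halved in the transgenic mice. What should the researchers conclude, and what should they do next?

Your result invites two quick readings: that dendritic cells are needed because mucus fell, or that they are irrelevant because their numbers held. Following the toxin through the week tests both.

Both genotypes receive it, so general toxicity is an unlikely explanation for the difference. A wholly inactive batch fits poorly too, since something changed in the transgenic mice. The first doses should kill their dendritic cells, but alveolar macrophages are also known to be rich in CD11c and are likely casualties. Your gate discards those cells, so their loss would go unreported.

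Meanwhile, fungal challenges keep recruiting precursors and monocytes. Dendritic cells turn over quickly, and depletion tends to stimulate their replacement. By collection, a full day after the last dose, newcomers could have acquired CD11c and MHCII. Monocyte-derived cells with little MerTK would enter your gate and would also be CD11b positive. Both counts could therefore look normal while a mature subset that drives type 2 responses is missing. Counting beads rule out a distortion from percentages, but cannot show that the same kinds of cell are being counted.

The mucus records an earlier period. T cells must be stimulated, release IL-13 and change the epithelium over days. A temporary or selective shortage of dendritic cells could thus halve the staining and leave no trace in your totals. I think that is plausible, but losing macrophages or other CD11c-expressing cells could also explain it.

You can conclude with reasonable confidence that toxin treatment in these transgenic mice reduces mucus. Whether dendritic cells are required remains open.

Next, repeat the same regimen with lungs collected after the first dose, midway and at the original endpoint. Use a panel that separates conventional dendritic cells from monocyte-derived cells with CD26 and CD64, resolves XCR1 and CD301b subsets, and counts the macrophages as well. Whichever population disappears before the mucus diverges becomes the candidate for selective depletion, and only that test would justify saying it is needed.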